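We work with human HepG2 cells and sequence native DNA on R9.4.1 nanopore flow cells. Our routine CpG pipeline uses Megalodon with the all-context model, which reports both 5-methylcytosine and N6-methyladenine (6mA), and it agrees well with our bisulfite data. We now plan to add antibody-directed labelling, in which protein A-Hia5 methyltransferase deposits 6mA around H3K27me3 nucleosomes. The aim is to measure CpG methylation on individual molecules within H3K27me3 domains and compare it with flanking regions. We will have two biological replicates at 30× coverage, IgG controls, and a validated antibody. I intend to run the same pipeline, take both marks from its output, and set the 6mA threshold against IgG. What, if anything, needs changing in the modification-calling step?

The comparison depends on CpG calls being equally accurate inside and outside H3K27me3 domains. An R9.4.1 pore does not read one base at a time. Its current reflects roughly five or six neighbouring bases, and the model infers modifications from shifts in that shared signal. A methylated adenine close to a CpG therefore alters the measurements used to call the cytosine.

The agreement with bisulfite data is reassuring for native HepG2 DNA, but that DNA contains essentially no 6mA. It says nothing about CpGs surrounded by Hia5 labelling. Nor does a model's ability to report both marks establish that it can separate them when they occur together. Nearby 6mA could make an unmethylated CpG look methylated, hide a real methylation, or lower confidence enough for the site to be discarded.

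Would this matter here? Hia5 has little sequence preference, and most CpGs have an adenine within a few bases, so many sites in labelled linker DNA could be affected. More seriously, labelling is concentrated in the domains by design. Any error would follow the very contrast being tested and could create or conceal a difference from the flanks.

The planned controls do not remove this risk. IgG estimates background labelling and false 6mA calls, including those caused by native 5mC, but lacks the dense targeted labelling that could distort CpG calls. Antibody validation establishes where the enzyme goes, while replicates and 30× coverage would simply reproduce a systematic error. Dropping CpGs near called 6mA would depend on the same uncertain calls and selectively remove linker sites. The size of the bias is unmeasured, but it could change the biological conclusion.

I would therefore keep the labelling design and IgG threshold, but replace the unvalidated calling step with a model trained on neighbouring 6mA and 5mC. Prepare amplified, unmethylated DNA and an M.SssI-methylated aliquot, each with and without Hia5 treatment spanning the expected labelling densities. Use these four standards for training, and test held-out reads for false, missed and discarded CpG calls as a function of distance from 6mA. Compare domains with flanks only once the error caused by labelling is well below the difference you hope to detect.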